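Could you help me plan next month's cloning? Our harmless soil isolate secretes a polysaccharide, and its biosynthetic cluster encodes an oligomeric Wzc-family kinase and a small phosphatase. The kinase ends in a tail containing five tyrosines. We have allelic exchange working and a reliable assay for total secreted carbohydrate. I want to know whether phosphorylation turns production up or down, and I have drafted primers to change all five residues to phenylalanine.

Keep those tyrosines, and build three strains: a Walker A lysine-to-alanine kinase mutant, a phosphatase deletion and their combination. Tail hydroxyls can fasten neighboring subunits together, so phenylalanine may loosen the assembly just as phosphorylation does, inverting your answer.

Measure each strain's polymer against the parent. A rise with the dead kinase and a drop without the phosphatase indicate inhibition by phosphorylation, while the converse indicates stimulation. Expect the combined mutant to match the dead kinase if the phosphatase acts by reversing that kinase's work.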